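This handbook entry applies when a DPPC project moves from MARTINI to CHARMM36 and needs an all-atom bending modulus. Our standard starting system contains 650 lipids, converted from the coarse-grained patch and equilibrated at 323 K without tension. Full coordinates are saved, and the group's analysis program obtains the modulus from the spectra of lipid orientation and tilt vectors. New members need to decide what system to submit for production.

Submit the standard 650-lipid patch. Roughly 1,800 lipids are needed when fitting height correlations between leaflets, because CHARMM36 leaflets decouple at a lower wavevector than MARTINI leaflets. Our program analyzes tilt spectra, which remain usable at higher wavevectors.

1. Run at zero tension and analyze as usual, since this patch supplies enough modes.
2. Compare trajectory blocks and fitting ranges to check convergence. Expect a bending modulus near 26 kT.
3. Record how the surface and tilt fields were defined, because those choices affect the result.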